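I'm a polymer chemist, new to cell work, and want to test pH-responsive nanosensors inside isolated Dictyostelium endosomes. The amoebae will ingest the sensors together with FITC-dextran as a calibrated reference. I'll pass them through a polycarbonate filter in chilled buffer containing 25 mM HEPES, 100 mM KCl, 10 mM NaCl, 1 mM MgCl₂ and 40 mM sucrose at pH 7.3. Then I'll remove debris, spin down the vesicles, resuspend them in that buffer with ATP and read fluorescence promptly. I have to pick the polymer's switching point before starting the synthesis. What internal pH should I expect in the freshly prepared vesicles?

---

In living Dictyostelium, ingested fluid quickly reaches about pH 5 or below, then moves to nearly neutral post-lysosomes. That suggests a switch near 5, but only if the acidity survives isolation.

The buffer is not grossly hypotonic, so wholesale osmotic bursting seems unlikely. Pelleting should remove most released dye, and FITC is a reasonable reporter from about pH 5 to 7.5. Neither is my main concern.

What else do the preparation steps do? Filtering may transiently tear vesicles and admit buffer. Chilling and diluting away ATP stop the proton pump throughout the spins. Meanwhile, 100 mM potassium and 10 mM sodium provide cations that can enter as protons leave, removing the electrical restraint on leakage. With a tiny lumen facing an effectively unlimited reservoir at pH 7.3, I expect much of the gradient to be gone before resuspension, even in vesicles that retain their dextran. Results differ between labs, though, on whether salt causes such a loss.

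Adding ATP could restore some acidity, and chloride helps by balancing the pumped charge. However, that needs warmth, time, tight membranes and active pumps on the vesicles containing the sensor. A prompt reading after a cold preparation gives little opportunity, and ATP also binds much of the limited magnesium. Any post-lysosomes will pull the average further towards neutral.

I would expect roughly pH 6.5 to 7.3 in the fresh vesicles, with about 7 as my working value. I am fairly sure they will be much less acidic than in the cell, and less sure how far they will recover. For this assay I would aim for a switch near 6.7, but before committing to synthesis I would run the exact preparation with FITC-dextran alone, following it after ATP addition and then collapsing the gradient with nigericin to see how much acidity was really there.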